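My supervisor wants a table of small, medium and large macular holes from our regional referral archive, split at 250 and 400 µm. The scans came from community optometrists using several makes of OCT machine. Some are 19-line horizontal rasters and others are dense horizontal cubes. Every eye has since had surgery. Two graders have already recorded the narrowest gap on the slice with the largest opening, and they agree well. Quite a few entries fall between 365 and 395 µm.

Simply counting these entries would probably give me too few large holes. A hole's minimum linear diameter is its waist in whichever meridian is widest, and in roughly three cases out of four that meridian is not horizontal. The graders shared the same slices, so their agreement cannot reveal the missing width. Centered radial scans would have found it, but it is too late for these eyes.

I will keep three columns, holding the raw value, scan mode and probable group. For the 19-line rasters, I will add 45 to 50 µm to estimate the group, unless the hole was shown to be round. That makes their readings of 365 to 395 µm probably large, and I must look just below 250 µm as well. Individual differences scatter by about 60 µm, so no single reassignment is certain. Dense cubes catch the center but still miss the long axis. They probably lose less, and I will flag their near-cutoff holes as possibly larger.

The allowance has not been established across machines. I will ask the practices to scan some new patients both ways, then calculate the mean radial-minus-horizontal difference for each device. Any comparison with trials that measured horizontally will use my unadjusted counts.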